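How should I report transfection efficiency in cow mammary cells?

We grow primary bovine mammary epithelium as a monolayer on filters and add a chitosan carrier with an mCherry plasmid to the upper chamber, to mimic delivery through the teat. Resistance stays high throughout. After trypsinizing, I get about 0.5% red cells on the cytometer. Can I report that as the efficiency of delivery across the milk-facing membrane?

Not yet, because trypsinizing erased where those cells were. Primary cultures can carry unpolarized cells on their surface, which meet the carrier first and may display normally basolateral proteins. Resistance stays high because the sheet below is sealed. If such cells were 2% of your culture and a quarter turned red, they would explain your whole result.

Fix some filters, stain nuclei, ZO-1 and E-cadherin, and mount with a spacer. In preselected fields, take confocal stacks at steps of 1 µm or less, extending above the highest cell. Map the monolayer with mCherry hidden, then examine every red cell in XZ and YZ. It is integrated if its nucleus lies among its neighbors' and it shares their junctional belt. It is overlying if it rests above that belt.

Report 100 × integrated positives / all integrated cells, listing overlying and ambiguous cells separately.

A cell on top could also have been transfected below and then expelled. Look for fewer surface cells on untreated filters, red cells within the sheet at earlier times, and shed positives in upper-chamber rinses.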